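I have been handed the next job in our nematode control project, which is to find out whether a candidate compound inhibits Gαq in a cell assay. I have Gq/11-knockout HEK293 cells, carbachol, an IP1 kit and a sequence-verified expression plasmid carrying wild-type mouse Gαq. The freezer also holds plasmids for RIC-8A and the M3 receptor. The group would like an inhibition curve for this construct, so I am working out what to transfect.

I remember that nematode Gαq can be silent in these cells, even with added RIC-8A or added M3, and respond only when both are present. With a worm protein I would include both from the start, because trying them separately could lead me to reject two things I needed.

My insert is mouse Gαq, however. It responds through the cells' endogenous M3 and needs no extra chaperone. The project's interest in nematodes does not change that, so I will use the ordinary transfection.

1. I will give 2.8 million cells in a 10 cm dish 3 µg Gαq plasmid and 5 µg empty vector with 24 µg polyethylenimine. A control dish will receive 8 µg vector.
2. At 48 hours, I will transfer 50,000 cells per well to a 384-well plate and titrate carbachol up to 100 µM, stimulating for 40 minutes at 37 °C in LiCl buffer.
3. My response will be the stimulated IP1 concentration minus the unstimulated concentration. I want it to climb with dose and exceed the vector control across three independent transfections. A flat curve would send me to check reagents, expression and localization.
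4. I will choose a carbachol dose from that curve, without assuming that the highest is best, and hold it constant while titrating the compound against a solvent control.
5. I will confirm any inhibition by calcium mobilization and list the two potencies separately, each with its agonist dose, because they need not agree.

The result will describe the mouse protein only. If I am later given a worm construct, I will compare both additions together with each alone and with neither. That requirement rests on one protein and one receptor, and other labs have had mixed results, so it would need checking. For this job, the two extra plasmids can stay in the freezer.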